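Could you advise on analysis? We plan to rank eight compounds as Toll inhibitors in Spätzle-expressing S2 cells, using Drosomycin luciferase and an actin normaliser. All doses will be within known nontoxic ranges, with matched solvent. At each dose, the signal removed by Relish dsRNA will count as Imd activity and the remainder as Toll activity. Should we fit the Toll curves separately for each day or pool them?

Toxicity is the usual concern, but your dose ranges cover it. What catches my attention is dividing a signal by deleting one supposedly exclusive component. Anything else that component supports lands in the wrong column. Replacing trypsinogen's activation segment is comparable: yield and activity drop, possibly because it also aids folding, and the replacement site is unfairly faulted.

Your Relish knockdown could book most Toll activity as Imd, leaving little but noise to fit either way. This Spätzle response can depend on both Relish and Dorsal even when upstream Imd components contribute nothing detectable. That isn't seen in every lab, so first compare Relish, Dorsal, MyD88 and Kenny knockdowns in your stock, validating Kenny dsRNA on an E. coli-stimulated Attacin A reporter.

If induction needs MyD88 but not Kenny, drop the subtraction. Express each reporter-to-normaliser ratio as a percentage of the induced, solvent-treated GFP dsRNA control, with uninduced wells marking complete inhibition. Fit those values day by day.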